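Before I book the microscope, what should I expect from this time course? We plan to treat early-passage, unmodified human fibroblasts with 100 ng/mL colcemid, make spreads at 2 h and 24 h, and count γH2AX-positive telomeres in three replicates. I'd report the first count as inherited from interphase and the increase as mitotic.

You're separating two sources of signal by the slow start of one, which goes wrong if the experiment speeds that source up. Certain TRF2 substitutions apparently do just that, putting mitotic foci into the 2 h sample, where they are mistaken for interphase damage.

That requires something to shorten the delay, though, and your cells are unmodified, with their own normal shelterin. They need about four hours of arrest before deprotection begins, so your first harvest comes comfortably ahead of it.

Expect few foci at 2 h and clearly more at 24 h. Treat the early mean as inherited, subtract it from the late mean within each replicate, and report the difference as mitotic, just as you intended.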